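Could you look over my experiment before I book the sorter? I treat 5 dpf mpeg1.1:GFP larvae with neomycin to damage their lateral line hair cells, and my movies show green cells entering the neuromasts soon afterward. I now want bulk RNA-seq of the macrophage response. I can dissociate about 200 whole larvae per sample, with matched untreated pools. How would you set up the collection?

Most people would gate against nontransgenic siblings and take everything truly green. From whole larvae, even at day five, that also captures NK-like cells, dendritic-like cells, metaphocytes and neutrophils, all of which make *mpeg1.1* themselves. Your neuromast movies may be less affected, but the sorter samples the entire animal, and shifting proportions can masquerade as a response.

I would put your effort into confirming identity. Breed in red *mfap4*, ideally with neutrophils marked in another color for exclusion, and collect live double-positive singlets. Avoid *irg1/acod1* as the second label, since you could miss about half the responding macrophages. Set boundaries with single-color and fluorescence-minus-one controls.

This strategy is reasoned rather than established, so pilot it. Run qPCR on double-positive, GFP-only and all green cells for *eomesa*, *gata3*, *flt3*, *cldnh*, *lyz* and *rbp4*. These contaminant markers should decline in double-positives. Watch *flt3* closely, as dendritic-like cells might also be red. Use single-cell sequencing to count what remains and see which macrophages you discard, then lock your gates.

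Should no reporter pass, switch to single-cell sequencing and total the macrophage counts within each replicate.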